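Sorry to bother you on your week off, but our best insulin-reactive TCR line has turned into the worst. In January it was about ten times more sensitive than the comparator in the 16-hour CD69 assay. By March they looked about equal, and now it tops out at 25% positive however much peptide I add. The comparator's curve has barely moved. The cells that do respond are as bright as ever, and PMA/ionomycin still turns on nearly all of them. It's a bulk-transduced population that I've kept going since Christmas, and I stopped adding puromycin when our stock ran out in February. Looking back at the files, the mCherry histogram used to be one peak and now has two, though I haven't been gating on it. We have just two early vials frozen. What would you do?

Your line has most likely been overgrown by cells that have lost or silenced the construct since the puromycin stopped. That fits the second mCherry peak and the 25% ceiling, while the bright responders and PMA/ionomycin result suggest the cells can still activate normally. It should be recoverable, and I'd leave both vials frozen for now.

1. Reanalyse your existing files, gating on each mCherry peak. If the bright cells make up about a quarter and respond with something like January's EC50, you have your answer.
2. Stain for CD3 and the TCR, using V beta antibody or tetramer, against mCherry. If bright cells have lost surface TCR, the marker alone won't be enough to select on. If they have it but still respond poorly, try fresh peptide and presenting cells, since insulin peptides can oxidise or aggregate.
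3. Freeze a few vials of the current culture and test for mycoplasma, then sort the mCherry and TCR double positives, matching TCR levels to the comparator. Without a sorter, reselect with fresh puromycin at your original dose (often 0.5 to 1 µg/ml for Jurkats) for about a week, alongside untransduced cells as a kill control. Expect most cells to die, and check that the survivors have the TCR.
4. Repeat the full titration beside the comparator. If January's advantage returns, freeze at least ten vials straight away.
5. If it doesn't, thaw one early vial, let it recover for a couple of days before adding puromycin, and bank it before doing experiments. Keep the second in reserve. Fresh transduction is the final fallback, and also the best independent check of the tenfold difference.

From then on, maintain selection, remove it a day or two before assays, gate on mCherry every time and return to a fresh vial every six to eight weeks. Don't use the ungated results from February onwards to rank the receptors, though regating may rescue those experiments.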